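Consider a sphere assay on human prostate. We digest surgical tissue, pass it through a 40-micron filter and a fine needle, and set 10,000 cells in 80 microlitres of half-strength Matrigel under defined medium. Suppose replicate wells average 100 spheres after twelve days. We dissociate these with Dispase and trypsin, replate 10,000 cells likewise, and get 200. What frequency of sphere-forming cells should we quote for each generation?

To turn sphere counts into a frequency, we need each sphere to represent roughly one founder, so we should consider whether cells could have clumped together. That happens readily in liquid suspension, where cells drift and collide. Here we disperse the cells before plating and set them in a gel that restricts their movement. At 10,000 cells in 80 microlitres, we have 125 cells per microlitre, giving a rough spacing of 200 microns, or more than ten cell diameters. An occasional doublet or fusion of neighbouring spheres is possible, but should change the count little. We dissociate and embed the second generation at the same density, so the same reasoning applies.

We can therefore divide spheres by cells plated, giving 100 out of 10,000 and then 200 out of 10,000. We quote a sphere-forming frequency under these conditions of about 1%, or 1 in 100 cells, for the first generation, and about 2%, or 1 in 50 cells, for the second.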